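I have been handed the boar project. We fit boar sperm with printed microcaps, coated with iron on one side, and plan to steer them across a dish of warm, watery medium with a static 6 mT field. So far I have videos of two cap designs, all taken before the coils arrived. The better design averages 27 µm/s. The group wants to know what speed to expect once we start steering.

First I need to film both designs with the 6 mT field on and off, because my existing videos could badly underestimate guided speed. A flagellum responds to how its head is held. Capped bull sperm can swim about 1.6 times faster in such a field at the same beat frequency, probably because restraining the head's side-to-side yaw changes the waveform. A drag calculation with a fixed beat would miss most of that.

I'll pencil in 27 × 1.6, or about 43 µm/s. The evidence is thin even for bulls, so I won't quote that for boar until I have measured it.

I'll record three seconds at about 500 frames per second, smooth positions over 0.1 seconds for speed v, and take beat frequency f from flagellar curvature. Comparing f and v/f separately should show whether the cavity mainly sets frequency while the field lengthens each beat's advance. Finally, I'll toggle the field on single swimmers to check that any gain reverses, and watch empty caps for drift to exclude magnetic pulling.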